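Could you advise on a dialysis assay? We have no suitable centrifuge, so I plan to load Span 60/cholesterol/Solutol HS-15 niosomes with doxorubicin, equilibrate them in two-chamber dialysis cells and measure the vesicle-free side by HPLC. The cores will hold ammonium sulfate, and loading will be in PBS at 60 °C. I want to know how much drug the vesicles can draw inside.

Dialysis readings arise because dissolved drug crosses the membrane while everything else stays behind. Your number will thus reflect both how well loading went and any drug that binds or precipitates.

Loading is the first thing to change. Measured by pelleting, unextruded 45:45:10 vesicles of your ingredients hold about a fifth of the drug after hot PBS, but over half after room-temperature Tris. Heat works against them, likely by dissipating the gradient, and that loss would precede any assay.

Exchange into 0.1 M Tris, pH 9.0, add doxorubicin to 0.1 mg/mL, and allow an hour without heating. Keep the dialysis unheated too. At equilibrium, retained drug equals the concentration difference between chambers multiplied by the sample chamber's volume. Include one heated aliquot to check the effect in your preparation.

Give no-gradient vesicles and drug alone their own cells, and check total recovery. The roughly twofold advantage of Tris over PBS could owe much to binding or precipitation, since substantial uptake occurs without a gradient.

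Use unheated Tris for the main run, and credit the gradient only with retention beyond those controls.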